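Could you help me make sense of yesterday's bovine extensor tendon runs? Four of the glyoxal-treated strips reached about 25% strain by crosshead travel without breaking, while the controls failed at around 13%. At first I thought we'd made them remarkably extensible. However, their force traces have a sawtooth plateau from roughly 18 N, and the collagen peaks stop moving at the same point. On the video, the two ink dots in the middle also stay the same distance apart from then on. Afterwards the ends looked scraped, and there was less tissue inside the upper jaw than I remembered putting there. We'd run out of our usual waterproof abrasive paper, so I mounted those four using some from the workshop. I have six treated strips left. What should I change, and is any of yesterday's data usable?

Those four strips almost certainly slipped out of the upper jaw. The sawtooth is repeated sticking and slipping, and the stationary dots and peaks show that the middle stopped stretching. The workshop paper probably softened or shed grit when wet, though glyoxal may also make the tissue harder to grip.

Go back to waterproof paper, around 180 to 240 grit. Blot the ends, bond them to the paper with cyanoacrylate, grip at least 10 mm and retighten after a few minutes, keeping the middle wet. Ink a line at each jaw edge so that any slip shows immediately.

Prove the mounting on spare untreated tissue, then on one treated strip before committing the other five. If it still slips, use serrated or freeze clamps, or narrow the strips to lower the force needed, matching the controls.

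Yesterday's data are usable up to the onset of slip, provided you take tissue strain from the dots. That gives you low-load modulus and fibril versus tissue strain, to compare with controls reanalysed the same way over the same stress range. Discard the 25% extensibility, and treat the stress at 18 N only as a lower bound on strength. The plateau in peak position isn't a fibril strain limit either.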